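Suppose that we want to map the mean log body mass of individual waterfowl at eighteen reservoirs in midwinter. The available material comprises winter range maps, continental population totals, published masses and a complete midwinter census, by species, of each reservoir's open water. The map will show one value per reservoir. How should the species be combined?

An average over individuals needs weights, and weights borrowed from a much larger scale can do more damage than omitting them. When bird traits are mapped from ranges, population divided by range area often fits ground counts worse than equal weighting, probably because it gives prominence to species that are locally uncommon.

That failure requires local numbers to be approximated. Here every place on the map has its own full census, and nothing is extrapolated beyond those places. The counts are the very weights that define the quantity wanted.

We therefore weight by abundance in the ordinary way. For each reservoir, multiply each species' count by its log mass, add the products, and divide by the total count. A reservoir holding 900 ducks of one species and 100 geese of another gives their log masses weights of 0.9 and 0.1.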